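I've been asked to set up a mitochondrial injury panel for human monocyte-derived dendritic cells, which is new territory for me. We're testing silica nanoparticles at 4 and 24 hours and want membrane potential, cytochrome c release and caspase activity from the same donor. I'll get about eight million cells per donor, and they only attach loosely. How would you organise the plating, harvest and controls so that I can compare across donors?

I'd run all three readouts by flow cytometry, which suits loosely attached cells and needs far fewer than fractionation. Treat each donor as one replicate, aiming for at least five or six.

- Plate 200,000 cells in 0.5 ml per well in low-attachment 24-well plates, keeping differentiation day, cytokines and serum lot constant.
- Use vehicle, three doses (perhaps 10, 30 and 100 µg/ml) and a staurosporine control, starting at 1 µM. Two times and three wells per condition, one per assay, take six million cells, leaving enough for staining controls.
- Harvest by gentle pipetting, keep all floaters, and spin at 300 × g for five minutes.
- Stain with 20 to 50 nM TMRE for 20 minutes at 37°C, with 10 µM FCCP as the depolarised control. Measure caspase-3/7 with a fluorogenic probe. Include a viability dye in both.
- For cytochrome c, permeabilise with titrated digitonin, wash, fix and stain. Cells that have released it become dim.

Express results against each donor's time-matched vehicle, but run paired statistics on the unnormalised values. Keep cytometer settings fixed and check them with beads.

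Disperse the particles identically each time, test them for endotoxin and run a particle-only tube. Uptake raises side scatter, so keep gates generous. If digitonin proves fiddly, image cytochrome c and TOM20 on cytospins instead.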